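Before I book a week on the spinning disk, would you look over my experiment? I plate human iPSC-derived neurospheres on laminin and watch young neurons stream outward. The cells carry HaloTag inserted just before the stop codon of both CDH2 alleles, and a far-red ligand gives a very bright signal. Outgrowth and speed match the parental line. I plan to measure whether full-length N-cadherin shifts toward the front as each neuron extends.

Film the full-length fusion exactly as planned. The reason to redesign a cadherin reporter is overexpression beside the native protein, where additional binding domains and catenin-binding tails can bring neurons to a standstill. One would then remove EC2–EC4 and substitute a fluorescent tag for the tail. Your HaloTag is on the endogenous alleles, so however bright the dye looks, you have added no extra cadherin. Those deletions would simply disable the neurons' own N-cadherin.

Label with the same ligand concentration each session and wash out free dye. Include a membrane stain in another channel so you can tell surface clusters from Golgi and vesicles. Collect stacks every few minutes at low laser power, continuing long enough to capture several cycles of pausing and extension.

After background subtraction, cut each neuron into three equal lengths along its direction of travel and express each part as a share of total signal. Compare the front share during pauses and extensions within the same neuron, and repeat across independent differentiations.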